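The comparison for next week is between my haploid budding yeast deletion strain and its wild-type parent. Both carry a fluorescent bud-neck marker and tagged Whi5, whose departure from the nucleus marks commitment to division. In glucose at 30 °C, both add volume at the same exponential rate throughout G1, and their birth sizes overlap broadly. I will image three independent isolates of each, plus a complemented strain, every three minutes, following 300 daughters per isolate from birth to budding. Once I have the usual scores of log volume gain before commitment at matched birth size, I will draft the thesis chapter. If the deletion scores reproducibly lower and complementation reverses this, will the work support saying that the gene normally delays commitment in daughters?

A delay is a claim about time, while the score measures growth, so does one translate into the other here? Under exponential growth, the log of volume at commitment divided by volume at birth equals the growth rate multiplied by the time elapsed. A slower-growing mutant could score lower without committing any sooner. But these strains share the same rate throughout G1, so a lower score means proportionally less time before Whi5 leaves.

Could birth size produce the difference instead? Small daughters normally wait longer, so a deletion that merely made daughters larger would shorten their average wait. Comparing at matched birth size removes that effect, and the broad overlap means the comparison rests on real cells from both strains without extrapolation. The bud-neck marker defines birth, and Whi5 exit separates commitment from the later interval before budding.

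Is imaging every three minutes fine enough? Rounding an event to a frame gives an error with a standard deviation of just under a minute, or about 1.2 minutes for an interval with two ends. That applies equally to both strains and becomes negligible when averaged over 300 daughters. Variation between isolates matters more, and three independent isolates will show whether the shift repeats.

What if something other than the deletion is responsible? Both strains carry the same tags, so tagging is not a difference between them. A stray mutation is unlikely to recur across independent isolates, and neither that nor a disturbed neighbouring gene should be corrected by putting the deleted gene back. Reversal by complementation would therefore tie the effect to the gene itself.

If the deletion scores reproducibly lower and complementation reverses it, I am confident the chapter can say that the gene normally delays commitment in daughters of a given birth size in glucose at 30 °C. Run the comparison next week as you have designed it.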